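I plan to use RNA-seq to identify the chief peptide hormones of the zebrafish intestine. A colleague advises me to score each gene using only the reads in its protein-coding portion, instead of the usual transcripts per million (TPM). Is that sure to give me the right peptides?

No. It does remove untranslated reads, but better peptide prediction is unproven, and a poorly captured coding region could sink a good candidate. Without it, a deeply covered long 3′ untranslated region can lift a gene whose peptide is scarce, as is known for two ant venom genes. For your fish, inspect the leaders and divide mean untranslated depth by mean coding depth, comparing with similar transcripts in the library. Keep TPM if coverage is even. For gene-specific skew, report both rankings and measure the disputed hormones by targeted mass spectrometry.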